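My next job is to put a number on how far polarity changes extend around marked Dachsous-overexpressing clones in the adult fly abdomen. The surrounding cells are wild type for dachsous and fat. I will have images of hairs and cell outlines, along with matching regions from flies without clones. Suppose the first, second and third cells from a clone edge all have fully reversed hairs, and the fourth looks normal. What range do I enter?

A rushed count can overstate range when the outermost change is a faint tilt in mutant larval skin. There, rows two cells from the source shift weakly even without the binding partner, so I would need partner-lacking larvae and their own baseline before counting such a row.

My responding cells, however, have both Dachsous and Fat, and polarity changes can spread beyond immediate neighbours in normal skin. The pattern I am supposing is also a full reversal in every cell from the clone edge outward. Weak background shifts cannot account for that, so extra mutant crosses would not change my reading.

I can use the ordinary count. I will locate the clone boundary from its marker, follow cell outlines outward, and judge hair direction against the same region in flies without clones. Each clone gets the distance to the farthest cell in its continuous reversed run, and I will summarise those distances across flies. For three reversed cells followed by a normal one, I will enter a range of three cells.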